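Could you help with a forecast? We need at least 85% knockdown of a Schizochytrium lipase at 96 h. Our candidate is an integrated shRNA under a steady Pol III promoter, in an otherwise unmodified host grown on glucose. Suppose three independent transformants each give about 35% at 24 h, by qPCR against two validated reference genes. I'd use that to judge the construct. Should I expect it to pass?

An unlucky insertion site is the usual worry, but agreement among three independent transformants would make that unlikely.

You are also letting a first-day response speak for a long exposure, and such responses can dwindle while treatment continues. Lung cells kept in chromate for weeks, for instance, can hold less chromium than after one day, for unknown reasons. In Schizochytrium, shRNA knockdown weakens despite a steady promoter, possibly for want of an amplifying RNA-dependent RNA polymerase. The roughly 20% regained at 96 h by adding that enzyme is a provisional guide to the loss.

For fading to reverse a decision, though, the construct must start above your cutoff. Yours would start 50 points below it, and any decline only widens the gap. Expect it to fail. Reject it on the early reading, without a late assay, and try another construct.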